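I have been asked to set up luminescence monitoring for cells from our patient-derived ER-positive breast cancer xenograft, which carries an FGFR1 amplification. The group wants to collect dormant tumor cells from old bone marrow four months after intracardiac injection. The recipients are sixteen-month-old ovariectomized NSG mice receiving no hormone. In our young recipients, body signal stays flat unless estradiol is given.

Ordinarily I would count on withholding estradiol to keep the cells quiet, but that treats a result from young hosts as a permanent trait of the tumor. Aged mice can support metastases in both body and brain even without ovaries, so I might be harvesting growing lesions. Whether this xenograft behaves that way is unknown. I will pilot it in sixteen-month-old recipients, track head and body separately against tumor-free background, and inspect bones and organs ex vivo. Until then, I will assume substantial systemic disease, set humane endpoints accordingly, and allow for earlier collection.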